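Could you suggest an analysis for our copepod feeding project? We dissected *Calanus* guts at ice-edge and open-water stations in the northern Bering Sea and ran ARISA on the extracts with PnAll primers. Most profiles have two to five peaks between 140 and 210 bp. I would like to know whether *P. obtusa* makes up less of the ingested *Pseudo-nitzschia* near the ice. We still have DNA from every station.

First decide which peaks belong in that fraction. Copepods eat many diatoms, and PnAll also amplifies the cold-water species *Fragilariopsis oceanica*. If it supplies a fraction f of the signal, dividing by all peaks multiplies your *P. obtusa* share by 1 − f. That alone could create a decline toward the ice.

1. Measure your sizing offset with sequenced products, and bin at 1 bp.
2. Label 190 bp as *F. oceanica*. Accept 142 (*P. pungens*), 147 (*P. obtusa*), 150 (*P. seriata* or *P. australis*), 151 (*P. seriata*), 168 (*P. delicatissima*), 178 (*P. arctica*) and 180 bp (*P. granii*). Leave the rest without a genus, since other prey may amplify.
3. Divide the 147 bp signal by the sum of accepted peaks. A gut with none has no defined proportion.
4. Tabulate *F. oceanica* and the unknowns separately against total signal.
5. Repeat the station comparison with unknowns in the denominator. Use your spare DNA to sequence influential unknowns and confirm frequent peaks.

Describe the result as a share of amplified ITS1 copies, because it has not been validated against cell counts.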